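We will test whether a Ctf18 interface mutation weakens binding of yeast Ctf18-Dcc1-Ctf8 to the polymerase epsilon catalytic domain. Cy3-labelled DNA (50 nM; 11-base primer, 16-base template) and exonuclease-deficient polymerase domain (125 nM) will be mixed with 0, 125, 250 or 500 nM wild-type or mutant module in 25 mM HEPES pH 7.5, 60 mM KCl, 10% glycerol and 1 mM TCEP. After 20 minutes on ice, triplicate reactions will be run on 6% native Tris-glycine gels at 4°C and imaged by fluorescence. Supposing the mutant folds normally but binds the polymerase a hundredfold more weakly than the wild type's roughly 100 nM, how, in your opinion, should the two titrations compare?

The label is on the DNA, so module binding is read indirectly, as a supershift of the polymerase-DNA band. That works here because the polymerase exceeds the DNA, cannot appreciably degrade it, and is identical in both series. At 125 nM it is also close to the wild-type dissociation constant, so estimates must allow for depletion of free module.

On that basis, wild type should occupy roughly 40%, 65% and 80% of the polymerase at 125, 250 and 500 nM. The mutant, with a dissociation constant near 10 µM, should occupy only about 1%, 2% and 5%. Dissociation during electrophoresis could lower either figure, but it would probably affect the weaker complex more and sharpen the contrast.

The wild-type lanes should therefore show progressive conversion of the polymerase-DNA band into a slower species, while the mutant lanes should look much like the no-module control, with at most a faint smear at 500 nM. The design will clearly reveal weakened binding, although this concentration range will give only a lower bound on the mutant's dissociation constant.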